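Drinking water can change the result of oral infection assays in mosquitoes

Female Aedes aegypti fed a dense Serratia marcescens suspension in sugar live longer with separate drinking water than when the suspension is their only drink. The gain differs between some bacterial strains: median survival rises by a few days with a virulent wild type, but by nearly two weeks with at least one attenuated mutant. At this high dose, that mutant is less lethal than the wild type either way, but with water, mosquitoes fed it live at least as long as uninfected controls.

It is tempting to offer only the suspension and read survival as a property of the bacterial strain. Doing so hides how much the gap between strains depends on the setup. Simply adding water is not known to measure virulence more accurately, and could lead you to call a strain harmless too soon.

Why water helps is unproven. One possibility is that it relieves dehydration. Another is that mosquitoes with a second drink swallow fewer bacteria and reinfect themselves less often.

By default, run every group, including sterile sucrose controls, both with and without separate water, and report the conditions separately. This doubles the mosquitoes needed, but shows how far your conclusion depends on water, whatever the cause.

A workable recipe is to deprive females aged 5 to 7 days of sugar and water for 24 hours, then offer bacteria concentrated to an OD600 of 80 in 10% sucrose on days 0 and 2. Plate six guts per group on agar selective for your strain at 24 to 48 hours, requiring at least four positives in exposed groups and none in controls. This confirms early infection, but not equal dose or persistence.

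Before dropping a condition, split one cohort into replicate cups with and without water, using your wild-type bacterium, your most attenuated strain and plain sucrose, and follow survival. If water changes neither survival nor the gap between strains, either setup will do for those strains at that dose. If it changes either, keep both.

The effect is established for dense suspensions of one S. marcescens isolate and its mutant, so do not assume that attenuated strains always gain more. With lower doses, other bacteria or other mosquitoes, run both conditions until your own comparison shows that one is enough.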